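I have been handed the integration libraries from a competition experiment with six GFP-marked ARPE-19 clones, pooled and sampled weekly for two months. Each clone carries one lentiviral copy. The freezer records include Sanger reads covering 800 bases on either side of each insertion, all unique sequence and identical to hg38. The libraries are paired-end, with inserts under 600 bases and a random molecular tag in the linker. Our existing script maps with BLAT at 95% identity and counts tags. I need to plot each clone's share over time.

The usual approach is to keep reads that match the reference at 95% identity, and its flaw is that all reads from one integration share a flank. If the cell line disagrees with the reference there, they can fail together. Even a dominant clone can disappear, inflating everyone else. Where that is possible, I would use BWA-MEM and filter on mapping quality and junction integrity instead.

Can it happen in this pool? There are only six sites, and their flanks match hg38 over a longer stretch than any insert reaches. The mismatches left will be ordinary PCR and sequencing errors, which remove scattered reads without singling out a clone. The existing script is suitable, and I will run it as it stands.

1. I will save each read's tag, which is its unique molecular identifier (UMI), and then trim the linker and vector.
2. I will map with BLAT at 95% identity, keeping uniquely placed pairs that begin at the vector junction.
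3. I will merge positions within about seven bases and match the resulting sites to the six recorded coordinates. Stray or ambiguous hits will go in a separate table.
4. For every week, I will divide each site's distinct UMIs by the sum over the six sites. With one vector copy per clone, that is the clone's share of the marked cells.
5. I will confirm that all six appear in the starting pool and plot the series, using the same settings throughout.

A winning clone could use up the available shear lengths and be undercounted if I were counting those, but the script already counts tags. Nothing here calls for a new aligner or a sweep of cutoffs, so I can start on the plots today.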